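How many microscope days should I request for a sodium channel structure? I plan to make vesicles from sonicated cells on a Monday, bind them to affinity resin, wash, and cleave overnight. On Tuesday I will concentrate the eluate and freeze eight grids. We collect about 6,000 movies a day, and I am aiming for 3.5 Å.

Reply: Any estimate assumes that each image is informative, and yours will include everything that survives a single capture step. When unseen material raises the background, particles become hard to find and align, and extra collection may not rescue them.

Traces of cell protein, protease and fragments would probably do that here, so you could use a long booking and still have no map.

Washed vesicles can image poorly, and a sizing column can greatly improve contrast and distribution, probably by stripping out smaller components while leaving the vesicles unsorted. Build it into Tuesday. Load 0.5 ml of concentrated, spun eluate on Superose 6 Increase 10/300 at 4 °C, take the void near 8.5–9 ml, concentrate to about 30 µl and freeze right away. Book one screening session, and calculate the days from the usable particles per movie on those grids.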